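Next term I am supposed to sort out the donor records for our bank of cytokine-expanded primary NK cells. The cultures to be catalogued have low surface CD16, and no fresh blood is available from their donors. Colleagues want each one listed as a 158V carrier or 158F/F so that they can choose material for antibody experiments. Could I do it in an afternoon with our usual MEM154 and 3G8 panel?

The low CD16 makes me pause. MEM154 can type fresh NK cells, yet it stains NK-92 plasmid transfectants faintly even when they express V, with receptor shortage the leading explanation. Its performance on CD16-low primary cells is unsettled, so I can't equate dim with F/F.

I'll sequence cDNA across codon 158 using FCGR3A-specific primers, since FCGR3B is very similar. Known genotypes must come out right, and reactions without template or reverse transcriptase must be blank. Separately, 3G8 will show whether receptor is on the surface.

To explore a quicker test, I'll stain sequenced V/V and F/F cultures with titrated MEM154, 3G8 and isotypes, comparing them at similar 3G8 intensity.

Is that sure to make flow typing work? No. Matching on 3G8 is an untested fix, as is dividing one signal by the other, and I would need to see repeatable separation in these cells. Even that wouldn't cover heterozygous donors. Sequencing, however, identifies the variant whatever makes the stain faint. I'll fill in the records from sequence and list 3G8 staining separately.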